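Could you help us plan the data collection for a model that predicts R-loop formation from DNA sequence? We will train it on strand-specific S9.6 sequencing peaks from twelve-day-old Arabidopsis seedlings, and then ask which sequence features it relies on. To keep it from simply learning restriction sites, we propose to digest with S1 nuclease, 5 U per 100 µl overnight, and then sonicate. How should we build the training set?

Your model will inherit any faults in its training peaks, so the most valuable change is to replace S1 with mung bean nuclease. You are right to drop restriction enzymes, which fix most peak edges at their sites. However, S1 at that concentration yields Arabidopsis maps that correspond much less well to restriction-based maps, with known peaks less enriched. Mung bean digestion with sonication retains the correspondence while removing much of the site bias.

1. Treat purified seedling DNA with mung bean nuclease, using 5 U per 100 µl at 37 °C overnight.
2. Recover the DNA by phenol-chloroform extraction and shear it by sonication to about 250 bp.
3. Perform the S9.6 pull-down on both the sample and an aliquot pretreated with RNase H.
4. Sequence single-stranded DNA libraries, call peaks on each strand, and retain those that RNase H abolishes.

Don't label peak ends as exact R-loop junctions, since that precision is unproven and the ends may come from shearing. Train the model on windows a few hundred bases wide, labeled by strand and by overlap with the retained peaks.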